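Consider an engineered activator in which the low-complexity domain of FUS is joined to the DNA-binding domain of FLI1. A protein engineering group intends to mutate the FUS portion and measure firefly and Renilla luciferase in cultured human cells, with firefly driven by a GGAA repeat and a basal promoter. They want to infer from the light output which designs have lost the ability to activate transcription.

The usual calculation treats induction on the repeat as a property of the protein, but it measures protein and reporter together.

Assume that Renilla tracks delivery and is unaffected by the activator. Firefly/Renilla then cancels delivery, and dividing by the empty-vector ratio cancels basal output, giving fold induction F. Subtracting 1 leaves the induced part, so a reasonable score is S = (F_mutant − 1)/(F_wild-type − 1).

Carrying S over to another promoter requires a further assumption, that promoter context scales mutant and wild type equally. This fails for the EWS/FLI mutant DAF in HEK293-EBNA cells, where S is near zero on the repeat and near one on the NR0B1 promoter. Neither value describes its partial activity in sarcoma cells. For a FUS construct, that is a reason to check.

Therefore measure S separately on the repeat and on about 1.6 kb of native promoter containing it, at comparable protein levels, using a domain deletion to mark inactivity. Reject no design on the first score alone, and certify none on the second alone.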